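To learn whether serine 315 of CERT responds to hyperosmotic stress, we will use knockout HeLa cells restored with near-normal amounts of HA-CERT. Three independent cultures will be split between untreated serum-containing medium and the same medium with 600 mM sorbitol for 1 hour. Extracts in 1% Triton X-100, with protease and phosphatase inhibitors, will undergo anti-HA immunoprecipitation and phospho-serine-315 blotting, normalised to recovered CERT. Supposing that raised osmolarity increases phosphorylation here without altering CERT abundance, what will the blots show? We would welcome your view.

The design measures phosphorylation per unit of CERT. The knockout background removes untagged protein, near-normal expression avoids swamping the relevant kinases and phosphatases, and splitting each culture gives a matched comparison. Phosphatase inhibitors preserve the modification during extraction, while normalising to recovered CERT corrects for differences in immunoprecipitation and loading.

Adding 600 mM sorbitol takes the medium from roughly 300 to roughly 900 mOsm, which draws water out of the cells within minutes. An hour is ample for stress signalling to alter phosphorylation.

One might ask whether sorbitol could act through its own chemistry or metabolism instead. For that to matter, it would have to react with cell proteins, or enter and be metabolised fast enough to rival the effect of tripling the osmolarity. It is a non-reducing, chemically unreactive sugar alcohol that crosses the plasma membrane slowly, which is why it works as an osmolyte. Any conversion to fructose within an hour would be slight in cells already supplied with glucose, and there is no reason to expect it to cancel the osmotic response at this site. The possibility does not change the prediction, and sorbitol is an appropriate stimulus.

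On your supposition, the anti-HA blot will show similar amounts of CERT in the untreated and treated immunoprecipitates. The phospho-serine-315 blot will show a stronger band at the position of HA-CERT after sorbitol, against whatever basal signal the untreated cells carry. A single added phosphate need not produce a visible mobility shift, and the size of the increase cannot be predicted from the design. The phospho-serine-315 signal divided by recovered CERT should be higher in the sorbitol sample in each of the three pairs, showing that a larger fraction of CERT is phosphorylated at this site under hyperosmotic stress.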